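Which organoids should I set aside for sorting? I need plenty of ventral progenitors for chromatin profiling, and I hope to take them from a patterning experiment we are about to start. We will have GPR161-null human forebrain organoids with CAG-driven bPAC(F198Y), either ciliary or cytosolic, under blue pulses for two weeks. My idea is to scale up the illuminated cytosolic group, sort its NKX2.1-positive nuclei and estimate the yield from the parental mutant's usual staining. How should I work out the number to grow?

Best answer: scale up the parental mutant and sort from that. Your estimate assumes that the illuminated cytosolic line stays as ventral as its parent. In GPR161-null human forebrain organoids, prolonged activation of strongly expressed bPAC reduces NKX2.1- and NKX2.2-positive cells even when the enzyme is not targeted to cilia. You would collect fewer nuclei than planned, and they would come from tissue that had received two weeks of a dorsalising treatment.

I would organise it like this.

1. Start a separate batch of the parent, without bPAC, for the chromatin work.
2. At your intended harvest age, measure how many nuclei you recover per parental organoid and what fraction is NKX2.1-positive.
3. Divide the number of positive nuclei you need by the product of those two values, allowing for your usual sorting losses. That gives the number of organoids to grow.
4. In the patterning experiment, place some parental organoids beside the cytosolic line and give both the planned light dose for the full duration. Count the positive fraction in each. A lower fraction in the cytosolic line tells you that it is not an inert control.
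5. Keep dark cultures of each bPAC line, and measure each light response against them. Expect ventral progenitors to fall in both illuminated lines. Comparing only those two could hide a real effect of ciliary bPAC.
6. If the ciliary line is rescued, write that ciliary activation is sufficient, without claiming that the cAMP must be made there.

Dimming the LEDs is not a dependable way to save your original plan. It is possible that cAMP outside cilia acts on these progenitors even at low doses, so weaker light may not restore specificity.

Put the extra medium and incubator space into the parent, and book your sort around that batch.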